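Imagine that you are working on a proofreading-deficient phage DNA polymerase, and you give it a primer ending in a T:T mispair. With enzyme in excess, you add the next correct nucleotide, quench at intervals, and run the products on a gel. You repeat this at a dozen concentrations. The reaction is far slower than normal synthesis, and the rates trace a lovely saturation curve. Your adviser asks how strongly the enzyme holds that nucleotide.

Most of you would read off the half-saturation point and call it Kd, reasoning that the nucleotide comes and goes many times before it reacts. But suppose a second nucleotide binds feebly and makes chemistry faster. Then the rate continues upward when the first site is already full. You can still see a hyperbola, yet underestimate affinity by a factor of several, even ten or so.

So the thing to remember is to watch binding itself. Label the fingers domain with a fluorophore, and make sure activity and fidelity survive.

First, switch off chemistry with a dideoxy primer, keeping DNA above enzyme. Second, titrate to equilibrium, beginning well beneath your kinetic midpoint. Correct for dilution and the inner-filter effect, and fit your net Kd.

Third, go to the stopped-flow. Hold free magnesium steady and vary nucleotide, N, from tens of micromolar to several millimolar. Fit kobs = kclose[N]/(Kground + [N]) + kopen. That gives you the closing rate, the opening rate and the Kd before closure.

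Fourth, measure release, soaking up free nucleotide with plenty of unlabelled enzyme on extendable DNA. Does the rate equal kopen? Does Kground/(1 + kclose/kopen) equal your titration value?

Fifth, restore the 3′-OH, because its absence could explain some of the discrepancy. Run the stopped-flow series through to completion, and do quenches under identical conditions.

Sixth, fit every raw trace at once by numerical integration, letting the primers share constants only where the data agree. Begin simply. If the gap remains, more equilibrated conformations will not rescue you, so test a nucleotide-activated route and examine the confidence contours.

Seventh, compute how much product takes that route. It could dominate at millimolar concentrations and contribute little in a cell.

Then give your adviser three numbers, each with its primer: ground-state Kd, net Kd and kinetic midpoint. Bear in mind that the second site is a modelling inference from a single enzyme and mismatch. These measurements tell you whether yours needs it.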